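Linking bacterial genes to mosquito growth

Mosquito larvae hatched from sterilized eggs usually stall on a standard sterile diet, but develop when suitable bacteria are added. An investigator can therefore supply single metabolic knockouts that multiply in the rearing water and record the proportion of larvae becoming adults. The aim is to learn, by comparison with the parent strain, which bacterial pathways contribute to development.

Begin every strain at roughly 10³ CFU/mL. Although 10⁸ CFU/mL seems fairer to slow growers, it can erase a substantial phenotype, probably because larvae digest the inoculum and obtain nutrients made in rich medium. Reserve that dose for a rescue comparison.

Assess growth directly by counting bacteria in the water over time and in washed larvae. A developmental defect with normal counts suggests inadequate metabolic support, while one with low counts is ambiguous. Few mutants have been examined this way, so confirm by a dose pilot that wild type supports development from your chosen start.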